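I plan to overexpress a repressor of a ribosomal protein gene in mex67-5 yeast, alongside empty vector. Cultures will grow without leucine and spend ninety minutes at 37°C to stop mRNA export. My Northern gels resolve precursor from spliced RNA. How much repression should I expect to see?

Confusing precursor with product is the usual worry, but your gels separate them. I would look instead at your baseline, which undergoes a drastic treatment of its own. A control that already moves the readout in the expected direction makes real effects look small. In splicing reporters, a supposedly neutral insert can suppress a splice site, so true suppressors seem inactive beside it.

Your export block may likewise leave little spliced RNA in either lane, making a good repressor look feeble.

Transcripts held in the nucleus can be degraded by the nuclear exosome. Labs differ on this, so check whether deleting its nuclease Rrp6 raises your target in blocked empty-vector cells. If so, compare the plasmids in mex67-5 rrp6Δ. Pilot 15, 30, 60 and 120 minutes, and take the earliest harvest when old cytoplasmic mRNA has largely cleared and the control band could still show a severalfold drop.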